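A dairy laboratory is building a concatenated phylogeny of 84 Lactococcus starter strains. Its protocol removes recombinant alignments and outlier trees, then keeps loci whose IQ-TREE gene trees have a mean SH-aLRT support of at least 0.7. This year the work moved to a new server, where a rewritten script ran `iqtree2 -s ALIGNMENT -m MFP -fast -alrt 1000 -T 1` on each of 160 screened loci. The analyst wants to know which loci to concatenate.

Branch supports arise from comparing each branch's likelihood with those of its neighboring rearrangements, so they depend on the program as well as the alignment. Their mean inherits that dependence, and so does any cutoff. FastTree's SH-like values run much higher than SH-aLRT values, so a borrowed cutoff can pass almost everything.

Here, both cutoff and supports come from IQ-TREE, so the protocol holds. For n internal branches scored from 0 to 100, including zeros, the locus score is (sum of supports)/(100n). Concatenate the loci scoring at least 0.7.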